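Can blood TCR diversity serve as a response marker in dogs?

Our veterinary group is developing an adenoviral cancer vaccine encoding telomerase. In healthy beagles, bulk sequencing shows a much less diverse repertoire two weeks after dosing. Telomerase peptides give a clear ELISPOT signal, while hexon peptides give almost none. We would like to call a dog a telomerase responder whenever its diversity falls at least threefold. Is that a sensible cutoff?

A dog given vector with no insert might pass that test. Empty vector can cut blood diversity as much as a vaccine does, possibly around tenfold. That magnitude rests on sparse mouse evidence with another vector, so you need to measure it in beagles. Your hexon wells offer little reassurance because they miss cells that recognize other components or secrete other cytokines.

Before choosing any cutoff, give a control group empty vector with the same production process, dose, route and timing. Sequence both groups before and after dosing, and subsample to one depth. Use clonotype frequencies p to get D = exp(−Σ p ln p), and compare the dogs' log10(D_after/D_before) values across groups. Only an additional decline in vaccinated dogs points to telomerase.

If the groups overlap, diversity is a poor marker, although the vaccine may still be inducing a response. Try the summed frequency of clonotypes above 1% and recurring V/J preferences, judged against variation among controls. Verify promising signatures in multimer-sorted cells if reagents exist. Meanwhile, use ELISPOT to identify telomerase responders.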